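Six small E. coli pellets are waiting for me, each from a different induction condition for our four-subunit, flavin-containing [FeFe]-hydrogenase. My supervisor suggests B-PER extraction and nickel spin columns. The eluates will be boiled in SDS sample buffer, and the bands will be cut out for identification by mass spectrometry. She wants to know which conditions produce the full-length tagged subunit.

Does the lysis reagent matter here? It matters when a complex like this must still turn over hydrogen, because detergent extraction can yield purifiable protein that is almost inactive. These samples are going straight into hot SDS, though, and the length and identity of a polypeptide do not depend on a working active site. B-PER is a convenient way to process six pellets together, so I will use it. I will run the spin columns, load matched amounts on the gel and submit the bands.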